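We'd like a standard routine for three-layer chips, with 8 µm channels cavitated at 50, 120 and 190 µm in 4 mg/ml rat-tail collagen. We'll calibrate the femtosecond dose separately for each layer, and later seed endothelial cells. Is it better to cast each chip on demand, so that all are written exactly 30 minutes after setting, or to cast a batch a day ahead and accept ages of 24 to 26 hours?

Narrowing with depth is the usual concern in stacked designs, but your layer-by-layer calibration covers it.

What catches my eye is that the tighter schedule fixes the timing at a very early stage in the material's development. Consistency helps only if the state you reproduce can do the job, and a newly assembled network may be unable to stay parted once the force that parted it fades.

Here that force comes from the cavitation bubble. At 30 minutes, expect the collagen to close behind it, probably because too few crosslinks have formed, although the mechanism isn't settled. You would be standardising on chips without usable lumens. Even your calibration could mislead you, since widths measured promptly may be those of trapped gas.

Go with the batch. Thermal setting alone doesn't leave this collagen able to keep a cavitated channel, while roughly 24 hours of ageing gives stable, perfusable ones at the width you want. Store the chips hydrated, record their casting times, and include an extra for all three depth calibrations. Take reflectance cross-sections only when the bubbles have vanished, allowing up to two hours. Finally, pass 0.5 µm fluorescent beads through every layer before the endothelial cells go in, because cells will block the beads.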